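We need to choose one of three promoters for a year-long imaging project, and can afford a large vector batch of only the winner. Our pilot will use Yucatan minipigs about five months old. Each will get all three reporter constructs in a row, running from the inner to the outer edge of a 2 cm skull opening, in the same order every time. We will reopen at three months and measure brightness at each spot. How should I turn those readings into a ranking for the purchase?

Change the layout first, because it could decide your ranking. In young minipigs reopened after 1–3.5 months, lateral injection sites end up under bone while medial sites stay visible. Your outermost promoter could read as blank in animal after animal even if it is the best. This comes from limited observation over the rostral gyrus, and its frequency and extent are not established.

1. Place all three injections toward the midline side, avoiding the sagittal sinus and cortical vessels. Rotate the constructs among positions between animals. No safe margin is known.
2. Photograph the cortex and mark each site against the vessels.
3. Use a revisable window that keeps dura from adhering to cortex. A flat, rimless PDMS disk works, extending at least 5–10 mm under the dura and glued to it. Make room by tilting the table 30–45 degrees head-up and lowering end-tidal CO2 to 33–35 mmHg.
4. Fit a separate polypropylene ring in the hole to reduce ingrowth and ease reopening, but do not rely on it to keep sites uncovered.
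5. Confirm that bleeding has stopped before closing the skin, because disk placement risks torn veins and rebleeding.
6. On reopening, locate all three sites from the photograph before measuring.
7. If a site is under bone, extend the hole, resecure the window and then check fluorescence.
8. If an exposed site is dark, burial cannot explain it. Look for an opaque membrane under the window, remove any you find and fit a new window.
9. Measure background-subtracted brightness with identical settings, and compare the promoters within each animal. Treat any site you could not uncover as missing, never as zero.

Order the promoter that performs best across animals at sites you could see clearly, and do not eliminate one on a reading taken through bone.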